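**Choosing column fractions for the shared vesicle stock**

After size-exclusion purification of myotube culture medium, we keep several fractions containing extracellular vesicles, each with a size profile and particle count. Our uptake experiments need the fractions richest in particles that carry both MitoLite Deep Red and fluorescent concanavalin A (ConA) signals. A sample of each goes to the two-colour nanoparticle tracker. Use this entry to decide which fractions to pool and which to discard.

**Always incubate with MitoLite before adding ConA.** Their different targets make a combined addition look harmless, but it can wipe out most MitoLite counts. You would then rank fractions on noise and might discard the best.

1. **Titrate the dyes individually.** Stay below saturation and require particle-free dye blanks, so that counts reflect the sample.
2. **Start with MitoLite.** Mix 1 µL of working solution with 10 µL of vesicles at about 1 × 10¹⁰ particles/mL in PBS. Keep the tube dark at room temperature. Try one hour, since no optimum is established.
3. **Follow with ConA.** Add 1 µL of working solution without washing. About two hours after starting, bring to 1 mL with PBS and read scatter and both colours.
4. **Validate on one fraction before running the rest.** Prepare unstained, single-dye, simultaneous and sequential aliquots with closely matched volumes, concentrations and exposure times. This procedure rests on little evidence, so it needs checking on our material.
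5. **Calculate retention in both channels.** Divide fluorescent by scatter concentration, then divide the dual-stain result by the single-stain result. Interference may persist, with MitoLite retention as low as about two thirds and ConA about three quarters. When losses exceed replicate spread, prolong step 2 or cut the ConA.
6. **Look for clumping.** Larger sizes and fewer scatter counts than in the unstained aliquot suggest aggregation, which distorts the ranking.
7. **Confirm that membranes are involved.** Give an aliquot 0.5% NP-40 for 30 minutes before dilution. Double positives should vanish, although much ConA signal may remain. ConA detects glycans and by itself proves neither a vesicle nor endoplasmic reticulum origin.
8. **Choose the pool.** Record double positives relative to each colour's total, because those denominators can differ severalfold. Rank fractions by double positives per scatter particle, and discard nothing until the controls pass.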